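Filtered medium from blood cells treated with alpha-1-antitrypsin can reduce release of the inflammatory messenger IL-1β, but only with some commercial preparations of the protein. Matching concentration and buffer does not remove the difference, which probably depends on whether purification frees one sulfur group.

Processing also matters when albumin is used to grow fluorescent gold clusters. Defatting the protein makes the clusters slightly dimmer, because it removes fatty acids that aid emission, probably by providing more rigid or less polar surroundings.

Each protein's performance depends on something its name omits.

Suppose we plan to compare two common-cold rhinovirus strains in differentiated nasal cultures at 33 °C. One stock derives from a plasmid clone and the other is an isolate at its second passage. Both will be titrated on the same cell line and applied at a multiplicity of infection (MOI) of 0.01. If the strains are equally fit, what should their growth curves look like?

Equal measured amounts are again standing in for equal materials, although separate processing routes can leave different things behind. Titer corresponds to protein concentration, and stock history to purification or defatting. The unlisted ingredient could be defective interfering particles, which would lower the isolate's curve and suggest a weakness that the strain lacks.

With influenza, 0.01 does not reliably avoid this. A twice-passaged isolate can fall short at 0.01 and 0.1 yet match plasmid-derived virus at 0.001, probably through such particles. For rhinovirus, a lower curve is only a possibility, to be checked as follows.

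1. Compare both strains at 0.001, 0.01 and 0.1, using at least three inserts per condition from one batch.
2. Choose 0.001 as primary in advance, and verify that every insert becomes infected.
3. Treat a deficit present only at higher doses as a probable stock artifact.
4. Repeat the lowest and highest doses with an independently prepared stock, which should remove such a deficit.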